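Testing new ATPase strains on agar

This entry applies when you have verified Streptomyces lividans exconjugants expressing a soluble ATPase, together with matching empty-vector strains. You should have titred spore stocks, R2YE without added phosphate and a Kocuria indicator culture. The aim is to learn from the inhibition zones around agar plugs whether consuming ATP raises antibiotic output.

1. Spread about 10³ viable spores per 20 mL plate. Confluent lawns can activate the control, probably by starving it, and mask the construct.
2. Plate 10⁴ and 10⁵ as well. Findings differ between laboratories, so locate your own control's threshold.
3. After 72 hours at 28 °C, compare plugs at a density where both strains grow reliably and control zones remain small. This leaves room to see an increase.
4. Check matching zones by LC-MS of mycelium and agar extracts, because production can still differ greatly.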